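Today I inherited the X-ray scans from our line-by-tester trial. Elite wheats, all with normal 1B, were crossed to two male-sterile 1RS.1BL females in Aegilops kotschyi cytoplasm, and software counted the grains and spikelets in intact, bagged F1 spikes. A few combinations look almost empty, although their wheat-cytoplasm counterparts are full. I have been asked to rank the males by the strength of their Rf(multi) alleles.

Ordinarily I would rank on F1 means, but that could put sound alleles at the bottom. A functional copy can fail in the F1 yet restore after backcrossing, and full control spikes don't exclude that. I'll leave those males unranked, pollinate their sterile F1s with the 1RS.1BL maintainer, and scan bagged spikes from offspring genotyped as retaining 1BS. If they match a single-dose standard, about 2 grains per spikelet, the allele works. Recovery is likely but thinly documented, so any that remain empty get further backcrosses and a check on the other tester.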